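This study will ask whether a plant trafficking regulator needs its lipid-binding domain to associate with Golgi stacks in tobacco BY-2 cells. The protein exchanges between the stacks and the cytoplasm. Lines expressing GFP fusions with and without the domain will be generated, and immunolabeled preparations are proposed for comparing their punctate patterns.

Rationale. Immunolabeling alone will not decide the question. In human cells, processing can make one poorly targeted GBF1 truncation appear normal and can abolish the visible targeting of others. Laboratories' findings are not uniform, and we treat them as grounds for checking our plant material.

Endpoint. We will image living cells at growth temperature, using independent lines with similar, near-native expression and a free GFP control. Confocal settings will preserve weak cytoplasmic signal and avoid saturated stacks. A separate red Golgi marker will define masks under one visually verified rule. For 20–30 cells per construct, background-corrected GFP summed over the stacks will be expressed as a percentage of GFP summed over the cell.

Validation. All three constructs will be remeasured at the same settings after fixation and after permeabilization, with a marker that persists. Immunolabeling will be admitted only if the percentages are stable and the antibody matches.

Inference. A clear fall in the live percentage relative to wild type will be taken to mean that normal targeting requires the domain.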